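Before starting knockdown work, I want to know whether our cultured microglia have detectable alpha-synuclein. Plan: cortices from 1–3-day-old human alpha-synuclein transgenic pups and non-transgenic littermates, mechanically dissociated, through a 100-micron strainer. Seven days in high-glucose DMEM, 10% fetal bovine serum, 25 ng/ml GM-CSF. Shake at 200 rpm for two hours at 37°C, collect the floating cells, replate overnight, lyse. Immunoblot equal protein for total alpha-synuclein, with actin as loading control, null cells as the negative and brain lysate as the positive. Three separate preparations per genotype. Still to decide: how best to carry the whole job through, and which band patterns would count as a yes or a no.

Your starting cortex contains synuclein in neurons and red cells, but few of either survive this culture, and medium changes and washing remove most debris. Astrocytes can come off during shaking, though they usually make up only a few percent of the harvest and express little synuclein. To supply the whole band at 5% contamination, they would need roughly twenty times the lysate's average level, which is unlikely. Staining a sister well for Iba1 and GFAP is enough to check purity.

The likelier loss comes at the blot. Monomeric synuclein is small and washes off membranes readily, so a modest microglial signal could vanish while actin and concentrated brain lysate look fine. Fixing the membrane and diluting the positive control deal with this.

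I would go ahead. Genotype and culture pups separately, strip the meninges, and wash the replated cells well before lysing in SDS-containing buffer with protease inhibitors. Load roughly 20–30 µg on a 15% or gradient gel, transfer briefly to 0.2-micron PVDF, and fix in 0.4% paraformaldehyde for 30 minutes before blocking. Use an antibody recognising both mouse and human protein, and include a brain dilution series.

A yes is a band at about 14–17 kDa that aligns with brain, is absent from null cells and recurs across preparations. I would expect it to be stronger in transgenics, provided their promoter is active in microglia. A transgenic-only band means endogenous protein is below detection. Bands shared with null cells do not count, and blank lanes with good actin and visible dilute brain mean no detectable synuclein.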